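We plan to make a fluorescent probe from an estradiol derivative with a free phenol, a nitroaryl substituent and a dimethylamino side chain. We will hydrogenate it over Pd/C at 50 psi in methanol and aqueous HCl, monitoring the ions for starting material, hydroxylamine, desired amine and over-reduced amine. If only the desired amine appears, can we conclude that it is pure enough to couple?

Your analysis sees only the products that you have predicted. A catalytic mixture can modify a complex molecule in other places, and whatever falls outside the detection scheme will seem not to exist. Something similar happens when phosphate-labelled lipid is digested with bee venom phospholipase. Some product can shed its label, probably through a contaminating phosphatase, leaving one radioactive spot from an impure sample.

Your four ion channels could flatter the purity just as that label does, and a missed amine could take up dye. The candidate I would look for is a chlorinated one. The phenolic morphinan 7′-nitronaltrindole can give a monochlorinated amine over Pd/C in HCl buffer, despite the hydrogen, probably by substitution on its phenol ring. The mechanism is unknown, so for your steroid this is only a suspicion.

To settle it, record full positive-ion scans on a small pilot. Look for a separately eluting peak 33.96 Da above the protonated amine, accompanied by one two units heavier at a third of the intensity. Avoid negative mode, where a chloride adduct can mimic it. If the pair appears, remove that material before coupling, and run the main batch from the free base with acetic acid replacing HCl.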